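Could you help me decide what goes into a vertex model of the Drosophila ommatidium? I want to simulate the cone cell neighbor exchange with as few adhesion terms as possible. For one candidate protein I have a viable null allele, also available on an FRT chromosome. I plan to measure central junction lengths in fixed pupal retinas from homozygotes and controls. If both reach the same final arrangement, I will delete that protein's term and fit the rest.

Deleting the term asserts that the protein has no role, which homozygotes alone cannot show. Roughest illustrates the risk. Fully mutant animals seem to exchange cone cell neighbors normally, but when the two primary pigment cells lack it, most clusters fail.

Use your FRT chromosome to induce marked homozygous clones, and fix retinas once their wild-type clusters have rearranged. Alongside each junction measurement, enter three counts, each zero, one or two: mutant cells in the contact-losing pair, in the contact-gaining pair and in the enclosing pigment pair. Treat every combination as its own class, because averaging across positions washes out defects that affect only some clusters. Then calculate each class's failed fraction and compare it with the class in which all three counts are two. A higher fraction in a mixed class is an effect your homozygotes would miss.

Such a result would not prove that a natural adhesion difference drives the exchange, since you imposed the difference yourself. Leave the protein in the model while you collect these data, and require the fit to reproduce the separate classes.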